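A hasty reader of a two-day measurement would discard a useful morpholino, a synthetic molecule that makes cells skip a segment of RNA. In flat cultures its effect peaks within days, but in mature lab-grown retina it can build for weeks, possibly because entry and RNA turnover are slow.

Prion-infected brain slices invite a similar error. Slices from normal mice lose neurons months later than slices that overproduce prion protein, so on the faster timetable they appear undamaged. In both cases, a slow response is examined too soon and recorded as absent.

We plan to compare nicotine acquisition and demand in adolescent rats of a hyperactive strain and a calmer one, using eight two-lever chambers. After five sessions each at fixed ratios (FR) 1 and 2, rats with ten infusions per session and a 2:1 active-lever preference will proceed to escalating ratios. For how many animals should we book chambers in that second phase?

The booking depends on a single early verdict, and any such verdict groups the slow with the incapable. Here the end of FR 2 corresponds to the premature harvest, and lever preference to the developing response. Some rats take substantial nicotine while pressing both levers, probably because cheap infusions demand no accuracy. Dropping them can exaggerate the strain difference and confines demand estimates to quick learners. Unlike the cultures, these rats may need a higher price as well as more time.

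Book places for every rat with substantial intake, whatever its preference. Define that intake from concurrent saline controls of each strain, replacing the fixed ten infusions with the upper 95% confidence limit of their mean over the same three sessions. Advance all rats above it with patent catheters. Count those that first reach 2:1 during a prespecified escalation window as late acquirers, and include their demand data. Until their number is known, reserve room for the whole cohort.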